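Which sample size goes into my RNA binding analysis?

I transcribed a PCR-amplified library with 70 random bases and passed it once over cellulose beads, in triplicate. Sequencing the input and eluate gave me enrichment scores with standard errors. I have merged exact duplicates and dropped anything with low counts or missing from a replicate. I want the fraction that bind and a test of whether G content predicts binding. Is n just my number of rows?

**Accepted answer:** Only if the rows are unrelated. PCR can generate close variants that survive deduplication, count filters and triplicate agreement. A single family can fill a fifth of a table, so one ancestor could drive your binding fraction and G effect while shrinking their error bars.

Calculate pairwise edit distances and apply single-linkage clustering, choosing a cutoff from a range that gives unchanged groups. Your n is the number of groups. Select the most precisely measured RNA from each, whatever its enrichment, and compute the fraction, confidence interval and regression on that set.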